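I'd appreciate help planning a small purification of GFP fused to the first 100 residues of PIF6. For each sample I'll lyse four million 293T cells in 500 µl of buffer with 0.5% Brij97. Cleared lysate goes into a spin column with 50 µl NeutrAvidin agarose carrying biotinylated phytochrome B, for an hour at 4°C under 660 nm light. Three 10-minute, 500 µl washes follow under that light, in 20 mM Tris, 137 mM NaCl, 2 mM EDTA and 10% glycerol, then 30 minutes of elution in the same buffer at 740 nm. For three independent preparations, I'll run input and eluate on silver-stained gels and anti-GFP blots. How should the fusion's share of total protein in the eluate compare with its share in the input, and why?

I start with roughly half a milligram to a milligram of soluble protein, of which the fusion is probably a few percent at most. Clearing removes any insoluble fusion. Under 660 nm light, chromophore-loaded phytochrome B binds the PIF6 tag, while most host protein flows through. Some fusion will escape capture or wash away as the phytochrome cycles, and some will stay on the beads at 740 nm, but these losses mainly reduce yield.

Could host protein follow it in trapped liquid? If roughly 50 µl remains after each spin, each wash dilutes it about elevenfold, or over a thousandfold across three washes. That leaves under about 0.1 µg. Adsorbed protein could contribute more, but elution changes only the light, so it has little reason to come off faster than during the washes. To erase enrichment, host protein would have to be recovered as efficiently as the fusion, which is implausible.

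I also wonder about shed phytochrome or NeutrAvidin. The biotin linkage is very stable in this cold, mild buffer, so I expect minor bands at most.

The fusion's share should therefore be much higher in the eluate, because both capture and release select for its tag. I expect a prominent, probably dominant, silver-stained band near 40 kDa, against a crowded input lane. I would judge approximate purity from that band's share of each unsaturated lane, and use the anti-GFP blot for identity and recovery, allowing for the fractions loaded.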